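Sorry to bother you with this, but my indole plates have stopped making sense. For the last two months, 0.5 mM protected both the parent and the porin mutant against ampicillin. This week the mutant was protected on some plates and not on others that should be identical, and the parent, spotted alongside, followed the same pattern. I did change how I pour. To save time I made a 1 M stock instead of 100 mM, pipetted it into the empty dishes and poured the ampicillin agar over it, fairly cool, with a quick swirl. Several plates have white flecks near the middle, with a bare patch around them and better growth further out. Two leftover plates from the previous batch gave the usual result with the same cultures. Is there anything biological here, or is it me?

It's almost certainly the pouring, and easily fixed. The 1 M indole probably precipitated in the cool agar, giving white flecks, a toxic patch around them and uneven doses elsewhere. Both strains varying together, and the old plates working, argue against new biology.

- Go back to 100 mM stock, adding 5 ml per litre to agar at about 50 °C. Mix thoroughly in the bottle with the ampicillin, then pour promptly.
- Match the solvent in controls, and bag indole plates separately because it is volatile.
- Set aside this whole batch's results, including those from normal-looking plates.

Test the new batch with both strains, including an indole-only plate and an old plate if any remain. If it still varies without flecks, make fresh indole and ampicillin stocks.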